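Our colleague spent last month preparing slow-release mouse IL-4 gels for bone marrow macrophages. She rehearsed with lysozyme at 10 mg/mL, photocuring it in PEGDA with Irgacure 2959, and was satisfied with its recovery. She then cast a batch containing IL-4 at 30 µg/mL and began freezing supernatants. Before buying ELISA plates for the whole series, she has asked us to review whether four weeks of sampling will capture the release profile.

The rehearsal gives false reassurance. Her IL-4 is roughly three hundred times more dilute than the lysozyme, so a small absolute loss during curing could remove virtually all of it. Radical attack is the suspected cause. She should assay a few early supernatants now, expecting very little, and restart with IL-4 added after the gels are made.

The replacement gels should contain 10% PEGDA (4 kDa), 0.5% Irgacure and 5% 3-sulfopropyl acrylate potassium salt. Without that charged comonomer, soaked-in cytokine tends to dwindle within days. Once cured, they need a five-day PBS wash at 37 °C, sterilisation and three rinses. Each then sits for 24 hours at 37 °C in five times its cast volume of 2 µg/mL IL-4.

She should determine uptake from the spent solution, correcting with a gel-free control, and report summed released mass over uptake. Four weeks is a reasonable first window. Because binding may differ between IL-4 preparations, she should verify each interval's concentration and test final samples beside matched fresh cytokine and blank-gel medium.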